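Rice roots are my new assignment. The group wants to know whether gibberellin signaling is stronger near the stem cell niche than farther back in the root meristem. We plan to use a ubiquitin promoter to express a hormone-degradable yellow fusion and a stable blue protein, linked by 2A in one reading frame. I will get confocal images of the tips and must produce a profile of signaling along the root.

It would be easy to plot yellow/blue and call the lowest stretch the most active. That assumes the ratio would be even without hormone-driven degradation. In the Arabidopsis inflorescence meristem, that fails for pRPS5a-driven VENUS-2A-TagBFP, whose ratio dips at the center with no degron present. The cause is unknown, and it isn't established that sensors share it. Nor does it tell me what rice roots or our promoter will do, so I have to measure that.

First, and most important, I'll request a degron-free construct with our promoter, fluorophores and linker, with both proteins targeted to the nucleus. A hormone-insensitive degron would resemble the sensor more closely, but I won't rely on that alone, given a report of one being silenced in the meristem. I'll check expression in the very generation I image.

Second, I'll put both lines through the same imaging and processing, take a ratio for every nucleus in one cell layer, and align the roots on the quiescent center.

Third, I'll divide each image's ratios by their mean and set the profiles next to each other. That makes the scales comparable while leaving any trough in place. Dividing one profile by the other is tempting, but it is unvalidated and presumes that the lines have identical bias.

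Fourth, I'll apply gibberellin and make sure that the sensor's ratio falls while the control's holds steady.

Fifth, I'll look for a separate readout, such as expression of gibberellin-responsive genes. FRET could tell me about hormone concentration, but degradation also depends on receptors, so FRET alone wouldn't settle it.

If the control runs flat along the root, I'll report the sensor profile as it stands. If the control has a trough near the niche, a low sensor ratio there proves neither signaling nor artifact, and I'll withhold the claim of high signaling until something independent supports it.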